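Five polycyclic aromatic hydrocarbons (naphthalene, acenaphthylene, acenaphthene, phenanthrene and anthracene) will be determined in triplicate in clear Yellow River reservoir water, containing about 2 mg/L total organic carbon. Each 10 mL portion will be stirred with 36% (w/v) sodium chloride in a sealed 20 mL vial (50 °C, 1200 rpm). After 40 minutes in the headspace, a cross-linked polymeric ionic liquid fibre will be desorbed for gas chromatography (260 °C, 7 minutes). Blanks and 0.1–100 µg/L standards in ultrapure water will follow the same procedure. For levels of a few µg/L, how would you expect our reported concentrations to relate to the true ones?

Let's put the amounts side by side. At 3 µg/L, each vial holds 30 ng of each hydrocarbon and about 20 µg of organic carbon. Could that carbon hold the analytes back? With rough binding coefficients of 1,000–10,000 L/kg for the three-ring compounds, 2 mg/L binds about 0.2–2%, and less for naphthalene. We would need around 100,000 L/kg to lose a sixth. Salt could strengthen binding severalfold, but it also drives analytes into the headspace, while warming favours release. Any loss should be modest, and greatest for phenanthrene and anthracene.

Could other substances crowd the coating? Most natural organic matter is involatile and never reaches it. Our analytes total about 150 ng, against 5 µg in the top standard, so competition is unlikely within the linear part of the calibration.

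Forty minutes may not bring the heavier compounds to equilibrium, but standards share the same timing, stirring and temperature, so that cancels. The 3.6 g of salt also swamps the river's few milligrams.

We should therefore expect reported concentrations close to the true ones, within roughly 10–15%, with at most a slight low bias for the heaviest compounds. Calibration in ultrapure water is reasonable here.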